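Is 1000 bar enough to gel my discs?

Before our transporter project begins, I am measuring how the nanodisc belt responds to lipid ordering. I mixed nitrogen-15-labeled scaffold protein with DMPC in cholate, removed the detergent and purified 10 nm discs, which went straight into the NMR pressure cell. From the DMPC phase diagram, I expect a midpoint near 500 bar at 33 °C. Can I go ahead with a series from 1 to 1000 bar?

Yes, that range should cover the transition comfortably. The diagram needs correcting when a protein sits within the bilayer, where it can keep neighboring lipids disordered and push gelation up by around 600 bar. Your only protein is the scaffold around the rim, so these are empty discs, which follow the pure-lipid midpoint reasonably well. The usual calculation gives 60 bar/°C × (33 − 25) °C, or about 480 bar. Run the series as planned, expecting mostly fluid lipid at the bottom and mostly gel at the top.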